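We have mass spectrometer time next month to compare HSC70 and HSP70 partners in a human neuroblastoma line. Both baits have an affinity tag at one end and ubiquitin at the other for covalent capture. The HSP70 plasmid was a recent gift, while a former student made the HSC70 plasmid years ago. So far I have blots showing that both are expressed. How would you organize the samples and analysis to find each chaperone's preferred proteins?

Start by sequencing both plasmids, since they may encode different ubiquitins. Both need K48R, even if recloning costs you the booking. An HSC70 fusion with wild-type ubiquitin can return next to nothing, whereas HSP70 copes with it, so you could mistake a construct failure for a striking preference. Proteasomal removal through lysine 48 chains is the suspected cause, and an expression band does not exclude it.

Next, derive a ΔGG control from each corrected plasmid by deleting the last two glycines, and add a ubiquitin-only line. Require conjugate ladders from the active baits and none from ΔGG. Budget roughly twelve denaturing isolations for each bait and twelve for its control.

Scale intensities to recovered bait and draw missing values from the lowest 5%. Divide the active average by the ΔGG average, calculate p-values from 1,000 random relabelings, and set the false discovery rate to 5%. Remove ubiquitin-only hits and trust preferences that repeat.

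The K48R evidence covers just one cell line, so confirm your key differences by proximity biotinylation.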